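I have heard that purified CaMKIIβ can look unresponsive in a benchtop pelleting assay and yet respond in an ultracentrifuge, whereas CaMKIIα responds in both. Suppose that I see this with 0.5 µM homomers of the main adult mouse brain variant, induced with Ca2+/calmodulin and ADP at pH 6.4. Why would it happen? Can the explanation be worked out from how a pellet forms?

The effect is real: induction adds little to the β pellet at 16,000 × g and clearly adds to it at 100,000 × g. Its cause is unproven, and the physics shows why.

A particle travels a distance of roughly s × a × t, where s is its sedimentation coefficient, a the acceleration and t the time. It pellets if that distance takes it to the bottom. With equal times and paths, raising the force 6.25-fold collects particles with about one sixth of the s previously needed.

Now s equals buoyant mass divided by the friction coefficient. Smaller clusters could therefore escape the gentle spin, and so could less dense ones. The hard spin also moves free holoenzymes, which induction might make pellet more readily. All three possibilities could yield the same blot, so any claim about size needs light scattering or electron microscopy.

The procedure is the same whichever applies. Induce pre-cleared β for 5 min at room temperature, and spin it at 100,000 × g for 30 min at 4 °C beside non-induced EGTA controls at pH 7.4 and 6.4. Immunoblot pellets and supernatants, and base your verdict on that comparison.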